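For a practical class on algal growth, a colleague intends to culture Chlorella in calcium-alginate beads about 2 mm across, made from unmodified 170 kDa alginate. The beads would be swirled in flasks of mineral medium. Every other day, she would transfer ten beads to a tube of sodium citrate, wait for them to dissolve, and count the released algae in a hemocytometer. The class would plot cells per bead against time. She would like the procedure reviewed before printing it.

A hurried verdict would wrongly send her off to shorten her alginate, on the grounds that long chains are hard to wash away. That difficulty arises when alginate particles are enclosed in another gel. In small discs of photocrosslinked gelatin methacryloyl, 170 kDa alginate is still present after two days in citrate, whereas heat-shortened alginate of about 16 kDa clears by fluorescence in that time. Experience varies from lab to lab, which is why anyone making such discs should follow labeled alginate in their own gel.

Her beads go from liquid medium straight into a tube, with no second gel around them. Free gels of this alginate dissolve in citrate within about 20 minutes. Once the calcium is bound by citrate, the bead falls apart and the algae are released. The dissolved polymer can stay in the tube, since she only needs to count cells.

The class can follow the ordinary procedure:

1. Collect ten beads and drain off the medium, so that algae growing outside them are not counted.
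2. Rinse the beads briefly and drain them again.
3. Add a generous, measured excess of 55 mM sodium citrate.
4. Rock the tube gently until the beads have dissolved, and record the final volume.
5. Mix well just before loading the hemocytometer, because algae settle. Dilute the sample if the grid is crowded.
6. Multiply the counted concentration by any dilution factor and by the final volume, then divide by ten to obtain cells per bead.

Students should use the same bead size and handling at every time point so that the counts are comparable. Three days of heating and a fluorescent washout test would contribute nothing to this growth curve. The review approves the procedure, and she should print it and use the alginate she has.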